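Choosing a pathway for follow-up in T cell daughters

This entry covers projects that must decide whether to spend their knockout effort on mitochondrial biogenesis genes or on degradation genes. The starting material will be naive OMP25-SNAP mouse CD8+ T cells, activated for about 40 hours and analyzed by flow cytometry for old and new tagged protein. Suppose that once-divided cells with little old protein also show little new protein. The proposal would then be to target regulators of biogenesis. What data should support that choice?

The customary approach is to rest stained cells in warm medium to release unbound dye, but cells also degrade labeled protein during that rest. Essentially all once-divided cells label initially. After two hours or more, autophagy has removed the new label from those low in old label, which could send the project after a synthesis defect that does not exist.

1. Apply 3 µM SNAP-Cell 647-SiR about 16 hours after activation to mark old protein. Give this and each later SNAP reagent 30 minutes at 37°C, then wash it out.
2. A day later, apply 5 µM SNAP-Cell Block, allow 30–60 minutes of synthesis, and apply 5 µM SNAP-Cell Oregon Green. Blocking restricts the green label to new protein.
3. Process tag-negative and freshly blocked cells in parallel to establish background. Samples must clearly exceed both at time zero. Otherwise, try more washes or less dye first.
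4. Finish washing at 4°C and keep tubes on ice as a precaution. Acquire at once, gating live cells by division number and old-label intensity. This timing matters most, because signal starts dropping within an hour of warmth.
5. Return separate aliquots directly to 37°C with 20 nM bafilomycin A or vehicle, and read at 30 and 60 minutes to measure removal. Include a two-hour pair with and without 1 µM CCCP as a positive control for loss.
6. For each subset, calculate S(t), its median fluorescence minus that of time-matched tag-negative cells. Use S(t)/S(0) as retention, so that starting brightness is accounted for. Higher retention with bafilomycin indicates lysosome-dependent loss. Expect the drug to slow the decline without abolishing it.

Base any case for biogenesis genes on the earliest clean reading. When a subset starts well labeled and then fades in a way that bafilomycin slows, direct the knockouts at degradation.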